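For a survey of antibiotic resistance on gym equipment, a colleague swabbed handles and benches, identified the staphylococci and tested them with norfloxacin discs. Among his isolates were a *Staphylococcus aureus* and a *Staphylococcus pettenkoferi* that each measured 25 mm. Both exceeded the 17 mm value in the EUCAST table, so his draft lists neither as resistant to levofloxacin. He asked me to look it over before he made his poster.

I told him that the same diameter means different things in these two organisms. The screen is well validated for *S. aureus*, so that entry can stay. In *S. pettenkoferi*, an ordinary zone is close to 36 mm. An isolate with gyrA and parC mutations can be resistant to levofloxacin while retaining a zone of 22–25 mm, so his second entry remains an open question.

He needs a levofloxacin minimum inhibitory concentration (MIC) for that isolate and any other *S. pettenkoferi* that passed at less than about 30 mm. If broth microdilution gives more than 1 mg/L, the EUCAST version 15 limit, and a gradient strip agrees, he should list it as resistant. If he cannot run MICs, the poster should say "not determined" and explain why.

I added that this advice rests on few isolates, and that 30 mm is merely a prompt to test. He can see how well it fits his environmental collection by graphing zones against MICs for this species, leaving out duplicate isolates.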